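Can a signal grow when its source is no stronger? Biologists gauge a DNA replication origin, where copying starts, by measuring new DNA at one nearby site. That site lies on the side of a peak. A deletion that brings it closer raises the reading, so a shortened origin can look more active. Any measurement on a gradient reports its own position as well as the quantity of interest.

**Exercise**

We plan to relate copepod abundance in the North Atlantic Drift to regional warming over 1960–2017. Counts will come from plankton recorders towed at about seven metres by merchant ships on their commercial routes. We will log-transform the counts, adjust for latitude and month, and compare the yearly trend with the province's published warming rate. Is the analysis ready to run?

**Solution**

Not yet. Commerce chooses where these measurements fall, and movement along a gradient enters a comparison as apparent change. The tow corresponds to the measured DNA site, and the ocean's temperature pattern to the peak. Adjusting for latitude leaves east–west movement untouched. Probably for this reason, recorder locations in the Drift cool while the province warms by about 0.01–0.02°C per year. We could credit warming with changes in copepods collected from progressively colder water.

The biologist can reposition the measurement, but old tows cannot be moved, so test what they represent. From one gridded temperature product, extract the sampled cells and months, weighted like the counts, and separately all cells and months. Fit temperature to month, centred latitude and year in both, and compare the year slopes and their intervals. If they disagree, report the copepod trend for the sampled locations only, without attributing it to regional warming.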